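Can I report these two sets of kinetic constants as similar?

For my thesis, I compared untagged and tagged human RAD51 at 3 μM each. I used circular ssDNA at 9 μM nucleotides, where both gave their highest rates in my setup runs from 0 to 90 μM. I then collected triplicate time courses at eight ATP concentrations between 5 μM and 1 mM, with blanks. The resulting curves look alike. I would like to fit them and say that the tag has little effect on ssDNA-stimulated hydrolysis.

Rates like yours come from RAD51 assembling along ssDNA, at about three nucleotides per protomer, and hydrolyzing ATP at sites between adjacent subunits. The signal therefore depends on the supply of both DNA and ATP.

Matching curves can mislead when DNA is in large excess. The unmodified protein is then past its optimum and may have slowed enough to resemble a version with roughly half its turnover. The remedy is to titrate DNA for each protein and compare them at the top.

You used 9 μM nucleotides with 3 μM protein, a ratio of three, and both proteins were fastest there. Your reference has therefore not been suppressed by extra DNA. Go ahead with the standard fit.

1. Correct each time course with its blank, and convert the signal to μM product.

2. Obtain initial velocities from the early, straight portions. Watch the lowest ATP concentrations, where substrate runs down soonest.

3. Fit each replicate to v = kcat[E][ATP]/(Km + [ATP]) by nonlinear regression. Enter 3 μM for [E], since turnover is expressed per protomer.

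4. Plot the fits over the points, and make sure that they describe the whole range, including the approach to saturation.

5. Tabulate kcat, Km and kcat/Km with their uncertainties. Divide each tagged value by its untagged counterpart and give a confidence interval, so readers can see how large an effect remains possible.

If the intervals sit tightly around one, your proposed statement is justified. Put the protein concentration, DNA concentration in nucleotides, buffer and temperature in the legend, so that others can compare their conditions with yours.

Keep the wording specific to hydrolysis, because whether the tag affects strand exchange is a separate measurement. For the claim you want to make, you have no reason to repeat the kinetics at other DNA concentrations.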